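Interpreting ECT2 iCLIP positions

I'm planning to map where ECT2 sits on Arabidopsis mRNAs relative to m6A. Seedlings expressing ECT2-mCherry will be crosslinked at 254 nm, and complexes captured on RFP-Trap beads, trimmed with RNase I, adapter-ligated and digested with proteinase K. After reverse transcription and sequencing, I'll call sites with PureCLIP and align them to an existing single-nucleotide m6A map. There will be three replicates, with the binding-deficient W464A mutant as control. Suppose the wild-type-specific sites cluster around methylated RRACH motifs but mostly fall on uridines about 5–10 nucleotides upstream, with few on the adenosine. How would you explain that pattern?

iCLIP records where reverse transcriptase stops at a crosslinked peptide, which need not be the base the protein recognises. At 254 nm, uridine crosslinks far more readily than adenosine. An m6A held in the YTH aromatic cage can therefore yield few crosslinks, while nearby uridines touching other parts of ECT2, possibly its disordered region, yield many. A gap of 5–10 nucleotides is well within the reach of one bound protein, and too large for the usual one-nucleotide truncation offset.

Loss of the sites in W464A supports dependence on m6A recognition, but neither that control nor replication removes the base preference. The upstream skew could reflect the protein's orientation, a uridine-rich flank, or both. Comparing crosslinks per available uridine on each side would help distinguish these, and binding assays with altered flanks would test whether the uridines add affinity.

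The likeliest explanation is that ECT2 binds the methylated adenosine and crosslinks to reactive uridines just upstream. The offset alone does not establish a separate upstream recognition site.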